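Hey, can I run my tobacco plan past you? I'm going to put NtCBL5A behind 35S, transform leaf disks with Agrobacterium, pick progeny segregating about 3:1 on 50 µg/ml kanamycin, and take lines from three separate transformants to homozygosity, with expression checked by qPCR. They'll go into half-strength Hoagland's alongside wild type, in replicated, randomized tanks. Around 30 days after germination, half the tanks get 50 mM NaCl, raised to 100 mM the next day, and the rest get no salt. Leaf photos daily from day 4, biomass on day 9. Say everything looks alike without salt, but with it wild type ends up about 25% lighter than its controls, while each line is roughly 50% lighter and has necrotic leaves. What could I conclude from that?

Your biomass readout reflects growth over those nine days, plus water content if you use fresh weight, while the photos record tissue death. If extra NtCBL5A did nothing, you'd expect the lines to lose about 25% like wild type and have similar leaves. So the question is what else could double that loss and cause necrosis only under salt.

One candidate is a native gene damaged by T-DNA insertion or tissue culture. That would be a serious alternative with one line, but your three transformants have separate insertion sites and regeneration histories. Each would need its own accident that leaves normal growth untouched and produces the same salt response, which is very unlikely. The 3:1 segregation also fits a single active locus in each, and the kanamycin marker is not a plausible cause of salt injury.

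The other thing I'd consider is that necrotic leaves dry out, so fresh weight could exaggerate the difference in growth. That might shift the percentages, and dry weights would tell you by how much. It wouldn't reverse your reading, though, because the drying would itself be injury that wild type escaped. Your untreated tanks also show that the lines aren't simply weak plants.

You could conclude that constitutive NtCBL5A overexpression makes tobacco more sensitive to this 100 mM NaCl treatment, roughly doubling the biomass penalty and causing leaf necrosis, with no evident cost without salt. That is a claim about overexpression, since 35S puts the protein in tissues and at levels where the native gene may not act, and it leaves open whether sodium, chloride or osmotic stress does the damage. Leaf ion measurements and an iso-osmotic comparison would be the natural follow-up, but your plan supports the sensitivity conclusion as it stands.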